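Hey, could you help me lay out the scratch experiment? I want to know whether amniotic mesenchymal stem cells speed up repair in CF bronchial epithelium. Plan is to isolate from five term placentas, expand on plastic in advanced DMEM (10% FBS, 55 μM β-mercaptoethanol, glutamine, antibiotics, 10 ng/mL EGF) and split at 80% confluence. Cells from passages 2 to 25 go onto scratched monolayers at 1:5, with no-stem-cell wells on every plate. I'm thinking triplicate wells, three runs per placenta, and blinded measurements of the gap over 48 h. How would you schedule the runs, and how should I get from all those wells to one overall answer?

I start with what the no-stem-cell wells cancel. They share the plate, day and epithelial batch with the treated wells, but contain no stem cells, so they can't correct for changes in those cells.

That makes me look hard at passages 2 to 25. Between 2 and 5 I'd expect modest drift, although residual amniotic epithelial cells, which EGF supports, merit an early check. Passage 25 means roughly 25 to 50 doublings or more. By then primary amniotic stromal cells are likely to be senescent or heavily selected, with altered secretion and motility. That could rival the whole repair effect, so pooling could dilute a benefit or make culture age look like donor variation.

I also wonder about carried-over EGF and serum, which speed closure themselves. Washing the cells and using identical assay medium in both arms should make that negligible.

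So I'd freeze each placenta's cells early and do its three runs from separate thaws at one passage, say 3 or 4, checking mesenchymal markers and cytokeratin. I'd spread donors across days, ideally with all five on each of three days, and image at 0, 6, 12, 24 and 48 hours. Using a preselected measure, such as area under the percentage-closure curve, I'd average the triplicates, subtract the same-plate control, and average the three runs per placenta. The overall answer is the mean of those five donor effects with a 95% confidence interval (n = 5), and it applies to early-passage cells. Later passages belong in a separate within-donor ageing comparison.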